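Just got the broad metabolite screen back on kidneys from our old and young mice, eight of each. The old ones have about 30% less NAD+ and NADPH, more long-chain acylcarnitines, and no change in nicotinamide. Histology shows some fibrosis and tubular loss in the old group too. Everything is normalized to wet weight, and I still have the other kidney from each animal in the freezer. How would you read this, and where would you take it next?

My best reading is impaired fatty acid oxidation in the proximal tubules, combined with having fewer tubules per milligram. Fibrosis and tubular loss could explain much of the 30% drop, but wouldn't readily raise long-chain acylcarnitines, so those are your better evidence of altered metabolism. Unchanged nicotinamide doesn't distinguish reduced NAD+ synthesis from increased consumption.

First, use the data you have. See whether other tubule-rich metabolites fell by a similar amount, and whether NAD+ tracks fibrosis within the old group. Check that fasting and time to freezing matched, since both affect acylcarnitines.

Then powder each remaining kidney under liquid nitrogen and divide it without thawing. Use about 20 mg for targeted NAD+, NADH, NADP+ and NADPH with labeled standards, extracting in cold acidic acetonitrile, methanol and water, neutralizing promptly and skipping drying. Treat even the direction of the NADPH change as provisional until then, because it survives broad screens poorly. Losses may differ between old and young tissue, so check spike recovery in both. Use other portions for protein, citrate synthase activity, hydroxyproline and a proximal tubule marker such as megalin, plus CPT1A, CPT2, QPRT, NAMPT and CD38 expression.

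If the deficit disappears relative to tubular content, it's mainly tissue composition. If it persists, lower QPRT or NAMPT would suggest reduced synthesis, and higher CD38 increased consumption. I'd then measure fatty acid oxidation in fresh tubules, ideally including middle-aged mice to see whether the defect precedes fibrosis.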